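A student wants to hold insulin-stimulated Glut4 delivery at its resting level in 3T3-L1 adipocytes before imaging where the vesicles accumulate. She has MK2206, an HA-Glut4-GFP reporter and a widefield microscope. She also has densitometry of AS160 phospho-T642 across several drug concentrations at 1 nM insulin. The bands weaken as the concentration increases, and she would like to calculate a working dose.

Start with what produces each signal. A dose d lowers Akt activity, leaving a fraction P(d) of the phosphorylation response and a fraction F(d) of the translocation response. Dosing by densitometry assumes that F reaches zero only when P does.

Suppose, though, that translocation requires phosphorylation above a threshold. Below it, F is zero while P remains positive. Dependence on other sites or substrates could have the same effect. The mechanism is unsettled, but MK2206 can abolish translocation with substantial phospho-T642 remaining. Erasing the band then overdoses, and scaling P down still predicts movement where none exists. F must therefore be measured.

1. Express the reporter alone or with MK2206-resistant Akt2-W80A, keeping both near endogenous levels.
2. Withdraw serum for two hours. Give vehicle or half-log doses from 0.01 to 10 µM for 60 minutes, followed by 30 minutes with or without 1 nM insulin.
3. Stain unpermeabilized cells for HA. HA reports surface reporter and GFP reports total reporter, so their background-corrected ratio, R, adjusts for expression. Average about 50 cells per condition in at least three experiments.
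4. Subtract the matching baseline to isolate insulin's effect, then normalize: F(d) = [R(insulin, d) − R(no insulin, d)] / [R(insulin, vehicle) − R(no insulin, vehicle)].
5. Select the lowest dose with F inside a preset tolerance suited to the noise, such as 0.05–0.10. Expect roughly 1 µM to suffice. Blots serve only to confirm that the drug engaged Akt.
6. Test the cause of the block. At that dose, W80A cells should match the insulin dose-response of uninhibited controls, and without drug the mutant should change nothing. Resistance is established up to 1 µM, so failed rescue above that could reflect mutant inhibition or off-target effects.

Because laboratories disagree about the mismatch, plot F against P for your own cells. Repeat the titration if the cells, insulin concentration, pre-incubation or Akt output change.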